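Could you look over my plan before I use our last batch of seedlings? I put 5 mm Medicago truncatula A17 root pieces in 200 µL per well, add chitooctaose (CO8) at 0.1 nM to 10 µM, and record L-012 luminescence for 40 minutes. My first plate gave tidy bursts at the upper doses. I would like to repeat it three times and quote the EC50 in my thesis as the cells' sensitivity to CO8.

Ordinarily you would fit light against added dose, but root chitinases can consume roughly half your CO8 in 10 minutes, making the cells look less sensitive. Pretreat for 30 minutes with the chitinase inhibitor acetazolamide at 1 mM, and, crucially, keep it at 1 mM in the CO8 mixture. Expect slower loss and a stronger burst. Run a full solvent-only series alongside at matched pH, subtract each series' blank, and fit separate maxima. Quote both EC50 values as apparent, since protection is partial and the size of any shift is not established.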